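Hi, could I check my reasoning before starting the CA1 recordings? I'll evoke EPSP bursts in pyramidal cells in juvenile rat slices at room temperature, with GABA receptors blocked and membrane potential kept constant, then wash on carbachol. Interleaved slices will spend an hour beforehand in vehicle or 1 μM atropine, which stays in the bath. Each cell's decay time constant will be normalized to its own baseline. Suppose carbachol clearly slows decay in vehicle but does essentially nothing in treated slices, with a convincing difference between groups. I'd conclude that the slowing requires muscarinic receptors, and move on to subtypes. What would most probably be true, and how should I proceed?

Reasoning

What does this inference depend on? Atropine must block muscarinic receptors effectively and fairly selectively. Its affinity is in the nanomolar range at all five subtypes. An hour at 1 μM, with continued exposure, should give ample block against usual carbachol concentrations. I see no reason for juvenile tissue or room temperature to undo that.

Could a nicotinic effect fool me? Carbachol activates those receptors too, and atropine can inhibit some of them. But substantial block generally needs higher concentrations. Nearly complete loss of the effect at 1 μM fits muscarinic action much better.

Could the slowing come from voltage or inhibition? Membrane potential is held constant and GABA receptors are blocked, so both explanations are limited. Distant dendrites might still depolarize. Carbachol can also reduce glutamate release and change the burst's size. Would either overturn the conclusion? No. They concern how and where the receptors act, and the claim is only that the receptors are required.

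What about drift during recording? It should affect both interleaved groups, so it would not readily explain their difference. Could atropine itself slow decay to a ceiling that normalization hides? That seems unlikely. Blocking background muscarinic activity should leave decay unchanged or slightly faster, and the raw baselines will already be in hand. The argument also rests on a direct difference between groups, which is the right comparison.

Is the biology plausible? Very much so. Muscarinic activation suppresses potassium conductances in CA1 pyramidal cells, which can prolong synaptic depolarization.

Given that outcome, I would be quite confident that the slowing requires muscarinic receptors. Start the recordings as planned and then move on to subtypes. M1 would be my first candidate, although atropine alone cannot identify it.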